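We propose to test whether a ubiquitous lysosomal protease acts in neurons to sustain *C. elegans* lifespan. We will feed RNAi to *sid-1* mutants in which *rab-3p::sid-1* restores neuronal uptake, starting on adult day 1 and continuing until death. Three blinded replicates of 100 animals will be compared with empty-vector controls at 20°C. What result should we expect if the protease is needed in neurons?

Most reviewers would object that worm neurons respond poorly to feeding RNAi, but supplying them with SID-1 addresses that.

My concern is that a single promoter defines the affected tissue for weeks on end. Identifiers are often shared with cells or stages that nobody examined when they were adopted, and the named population then inherits the others' properties. In the mouse abdominal cavity, for instance, the macrophage marker CD115 also appears on apparent dendritic cells, which swell the macrophage count unless a second stain separates them.

Here the unexamined stage is the aging adult. You should expect shorter lives if your hypothesis is right, but you might see them if it is wrong, and claim a neuronal requirement that does not exist.

Specifically, *rab-3* transgenes can become active in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi. The evidence covers few lines, and the effect on lifespan is unmeasured, but the exposure could span most of your assay. Please image a promoter reporter on days 1, 5 and 10, beside age-matched nontransgenic worms to allow for gut autofluorescence. Imaging can miss functional expression, so also measure reporter silencing in your actual strain when aged. Add an intestinal knockdown arm using *nhx-2p::rde-1*. Unless these exclude the gut, attribute any shortening to neurons, intestine or both.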